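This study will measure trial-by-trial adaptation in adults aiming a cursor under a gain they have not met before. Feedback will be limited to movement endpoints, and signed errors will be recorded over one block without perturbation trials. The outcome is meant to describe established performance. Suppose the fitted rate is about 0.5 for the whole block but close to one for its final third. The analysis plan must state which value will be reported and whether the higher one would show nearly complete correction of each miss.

Errors in such a block typically begin on one side of the target and decay towards a stable scatter. That run lowers the fitted rate. People's rates are lower early than late, most likely because they are acquiring the mapping, so the whole-block value would mix two phases and will not be the primary outcome.

For each participant, we will calculate the robust mean error and its 95% confidence interval over the last 10 trials, lengthen the window backwards one trial at a time to the first, and retain the narrowest interval. The outcome will be −b1 from a robust fit of e[t+1] − e[t] = b0 + b1·e[t] within that window.

Because the window's advantage has been shown only in simulation, whole-block and final-third estimates will accompany it. Continuing drift or conflicting late estimates will first prompt collection of more trials.

A rate near one also arises from independent noise. We will therefore shuffle each participant's late errors repeatedly and refit. If the observed rate lies within the shuffled range, we will report it as a steady-state index that gives no evidence of correction.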